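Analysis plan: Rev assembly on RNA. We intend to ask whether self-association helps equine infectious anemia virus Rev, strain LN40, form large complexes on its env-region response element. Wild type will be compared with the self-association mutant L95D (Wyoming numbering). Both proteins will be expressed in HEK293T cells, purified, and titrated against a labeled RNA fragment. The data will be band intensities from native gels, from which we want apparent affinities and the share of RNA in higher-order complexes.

Compare unmodified L95D directly with wild type at matched concentrations of soluble, intact protein. This matters most because an error in concentration would look like a difference in binding or assembly.

The choice of mutant would need more thought if we were measuring export in living human cells. There, L95D loses nuclear localization along with self-association, and it fails even on a short transcript that tolerates poor multimerization. Such experiments call for E109K (LN40 numbering) or for L95D with an added nuclear localization signal. Our cells only supply the protein, which meets its RNA in a tube after purification. Nuclear import plays no part, so L95D is suitable as it stands.

The work will proceed in five steps.

1. Purify both proteins by the same procedure, exchange them into the same buffer, and spin out aggregates. Measure concentration afterward, and inspect both on a denaturing gel.

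2. Prepare identical dilution series with a fixed, low concentration of labeled RNA. Include a lane without protein, and run an unrelated RNA of similar length to assess nonspecific binding.

3. Let the reactions equilibrate, then run mutant and wild type under the same gel conditions. Repeat with independent protein preparations.

4. Subtract background and calculate the fraction bound as shifted signal divided by the sum of shifted and free signal. Estimate the protein concentration that gives half-maximal binding for each preparation.

5. Calculate the higher-order fraction as the signal migrating more slowly than the first complex divided by all shifted signal. Compare the proteins at similar fractions bound, so that weaker binding is not mistaken for poorer assembly.

If L95D forms fewer large complexes at comparable binding, we will conclude that self-association contributes to assembly on this RNA. If the patterns match, we will report that the mutation leaves assembly unchanged under these conditions.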